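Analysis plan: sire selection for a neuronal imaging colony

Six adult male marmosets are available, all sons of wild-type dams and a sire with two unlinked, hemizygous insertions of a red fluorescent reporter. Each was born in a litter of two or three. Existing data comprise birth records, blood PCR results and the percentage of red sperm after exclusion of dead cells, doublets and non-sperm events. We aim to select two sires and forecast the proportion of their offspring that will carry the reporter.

Every candidate shared the womb with a possible carrier. Because marmoset littermates exchange blood stem cells, a positive blood result may come from a sibling. A non-carrier can also show substantial sperm fluorescence despite careful gating. That effect is sparsely documented, with no known frequency or cutoff, so all six males will begin as unconfirmed and be classified by DNA testing.

1. Somatic genotype. Skin fibroblasts will be cultured, frozen, thawed and recultured for at least five days to deplete blood-derived cells. Reporter PCR will include a host-gene control.
2. Depletion check. Cultures from females with male littermates will be processed in parallel. Persistent SRY will indicate incomplete depletion, and the batch will be repeated.
3. Germline genotype. Each male's sperm DNA will be tested alongside known positive and negative samples. This also addresses germline chimerism, which has not been ruled out.
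4. Eligibility. Only males positive in both sperm and fibroblasts will qualify. Males negative in both will be classed as expected non-transmitters, whatever their cytometry shows. Weak or discordant results will be retested on purified sperm to exclude immune-cell DNA.
5. Forecast. We will determine which insertions each eligible male inherited, using his depleted fibroblasts. Expected transmission is 1 − 0.5^n, giving 50% for one insertion and 75% for two. Any mosaic founder added later will require test breeding instead.
6. Verification. Offspring will be genotyped through the same depletion procedure, since blood testing would inflate the carrier count.
7. Expression. Reporter fluorescence will be assessed separately in neural tissue, because an inherited construct may be silent.

Sperm percentages will be reported descriptively and will enter neither selection nor the forecast. The whole population tends to shift in brightness, so the percentage describes how much of one peak crosses a gate.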